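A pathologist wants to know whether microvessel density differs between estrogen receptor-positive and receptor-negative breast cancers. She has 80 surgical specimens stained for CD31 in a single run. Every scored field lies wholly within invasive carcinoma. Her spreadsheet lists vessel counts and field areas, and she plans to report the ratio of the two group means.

Observed density equals true density D times the detected fraction f. The observed ratio is therefore (D₁/D₂) × (f₁/f₂).

Unequal detection arises when one group contains normal lobules, where most capillaries can display CD36 without detectable CD31. That comparison requires counting validated vessels with either marker.

Here, all fields are invasive carcinoma, whose vessels are mostly CD31-positive. Thus f₁ ≈ f₂, and detection cancels. She should divide CD31 counts by area and compare groups as planned. Evidence for the lobular pattern is mixed, so check it by costaining if normal tissue is ever added.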